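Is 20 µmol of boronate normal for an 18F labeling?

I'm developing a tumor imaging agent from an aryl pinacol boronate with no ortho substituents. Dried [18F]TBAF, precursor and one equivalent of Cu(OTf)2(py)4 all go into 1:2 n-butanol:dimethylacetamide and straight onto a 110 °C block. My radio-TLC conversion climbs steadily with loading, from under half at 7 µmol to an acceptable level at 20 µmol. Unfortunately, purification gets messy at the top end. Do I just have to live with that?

A loading curve for this reaction depends on the order in which the reagents meet. Yours shows how much precursor you need when everything goes in together, and that may be much more than necessary. Letting copper stir with fluoride first can about double conversion at the low end, so try this before settling on 20 µmol.

Redissolve your dry [18F]TBAF in 200 µL of n-butanol. Add 7 µmol of the copper complex in 100 µL of dimethylacetamide, and **stir for five minutes at room temperature with no boronate present**. Follow with 7 µmol of boronate in 300 µL of dimethylacetamide, then give it 10–15 minutes on your block.

The idea is that an early copper–fluoride complex makes transmetalation easier, although that remains a hypothesis. There is also little evidence on how widely the gain carries over, so check it against your present order with replicates.

If it helps, rebuild your curve with the pre-stir in every run. Reduce copper and boronate together for as long as conversion stays above your target.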